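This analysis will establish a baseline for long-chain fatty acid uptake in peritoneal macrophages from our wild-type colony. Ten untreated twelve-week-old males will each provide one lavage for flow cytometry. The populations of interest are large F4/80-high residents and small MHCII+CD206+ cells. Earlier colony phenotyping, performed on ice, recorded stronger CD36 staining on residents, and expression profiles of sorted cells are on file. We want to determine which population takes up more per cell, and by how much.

We predict greater uptake in MHCII+CD206+ cells. Size and cold surface CD36 will not serve as proxies, because both can invert the ranking in naive peritoneum. MHCII-high cells gain surface CD36 during 20 minutes at 37 °C, so even a highly reproducible cold stain can understate the receptor available in the assay.

Two sources will inform the prediction. A fixed, permeabilized aliquot will be stained with Fc block for two hours at 4 °C for catabolic CPT1A and SDHA and anabolic ACC1 and G6PD. The catabolic pair should be higher in cells gated on both MHCII and CD206, and the anabolic pair in residents. The expression profiles will be checked for higher Cd36 and Pparg in MHCII+ cells. Agreement between these sources will outweigh the earlier phenotyping.

The primary endpoint will be directly measured uptake. One million cells will spend 20 minutes at 37 °C in 200 µl RPMI supplemented with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Two washes in cold BSA-containing buffer will precede viability and surface staining, with acquisition immediately afterward. We will report the paired within-mouse difference in BODIPY intensity and its confidence interval.

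Receptor availability will be assessed by staining CD36 on one aliquot held cold and another warmed to 37 °C for 20 minutes. After background subtraction, warm intensity will be divided by cold intensity. Ratios exceeding one will suggest underestimation by the cold stain. Each subset will have its own ratio, since residents would dominate a pooled value.

As a consistency check, the high-uptake subset should show greater membrane potential by TMRM at similar mitochondrial mass by MitoTracker.

Conclusions will cover naive peritoneum only, and enzyme profiles will remain supporting evidence. We will treat internalization as a hypothesis, will not infer oxidation from uptake, and will not attribute uptake to CD36 without blockade or deletion.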